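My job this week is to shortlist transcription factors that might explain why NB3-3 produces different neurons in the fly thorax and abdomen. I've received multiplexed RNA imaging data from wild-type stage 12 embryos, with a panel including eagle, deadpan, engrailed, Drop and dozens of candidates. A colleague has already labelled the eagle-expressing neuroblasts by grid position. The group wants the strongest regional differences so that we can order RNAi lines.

Those labels came from position, which worries me in the thorax. There are five Eagle-positive neuroblasts per hemisegment there, against four abdominal ones including the glioblast, and the extra cell, putatively NB3-4, occupies NB3-3's slot. My shortlist could simply reflect two different lineages. Fortunately, Drop encodes Msh, which marks the extra cell. I'll move each thoracic NB3-3 label to its eagle-positive, Drop-negative lateral neighbour, confirm that abdominal NB3-3 also lacks Drop, and only then rank genes. As this arrangement is thinly documented, I'll first check by eye how consistently it appears.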